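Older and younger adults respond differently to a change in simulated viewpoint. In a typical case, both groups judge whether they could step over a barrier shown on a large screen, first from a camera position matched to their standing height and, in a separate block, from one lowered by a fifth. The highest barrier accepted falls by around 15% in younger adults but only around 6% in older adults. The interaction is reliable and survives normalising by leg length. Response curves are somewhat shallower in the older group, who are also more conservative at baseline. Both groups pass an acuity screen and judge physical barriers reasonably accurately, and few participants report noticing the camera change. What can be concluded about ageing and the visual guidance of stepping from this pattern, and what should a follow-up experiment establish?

Older adults' judgements depend less on simulated eye height in this display. Complete scaling to camera height predicts a 20% fall, so the gains are about 0.75 in the young and 0.3 in the old. That does not establish impaired visual guidance of stepping, since nobody stepped and both groups judge real barriers well.

I would consider four explanations, in this order:

- Older adults may rely more on other information, such as familiar size, the real floor or the screen frame. If the screen is responsible, the age difference should shrink with immersion.
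- Their answers may reflect a cautious, remembered limit set by balance or strength, which leg length does not capture. A proportional safety margin alone would not reduce the percentage shift.
- They may pick up ground and horizon information less well, which acuity screening would miss. Stronger texture and contrast should then help.
- They may experience a smaller drop in eye height. Lowering the camera raises the depicted ground, and perceived eye level can follow it partway. Whether this varies with age needs testing.

The follow-up should establish whether the lower gain persists with good visual information and reaches actual movement. Interleave about five eye heights from 80% to 120% in a headset, since blocks encourage carrying over a standard, and cross these with sparse and rich ground texture. Afterwards, have each person set a line at the barrier's distance to their eye level, six times per scene, and report thresholds relative to both its mean height above the ground and camera height. Similar gains against perceived height would favour the fourth explanation. Fit threshold, slope and lapse rate separately, as shallower curves alone do not imply smaller shifts. Measure contrast sensitivity and actual maximum step height, then record toe clearance over virtual barriers with a harness. Reduced gain in clearance too would support a claim about stepping control.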